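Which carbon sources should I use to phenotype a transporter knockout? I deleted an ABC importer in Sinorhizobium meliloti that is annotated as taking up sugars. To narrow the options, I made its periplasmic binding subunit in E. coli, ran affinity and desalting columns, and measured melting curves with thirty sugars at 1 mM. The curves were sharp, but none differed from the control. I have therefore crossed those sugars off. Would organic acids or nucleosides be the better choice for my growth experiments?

Binding subunits can leave the expression host with a metabolite in the pocket and keep it throughout purification. Such a preparation may ignore its real ligand at 1 mM, then gain around 10 °C with it after exhaustive dialysis. Put the sugars back on your list, or you may omit the one substrate that reveals a phenotype.

Dialyse against four successive changes of vigorously stirred buffer, since released ligand readily rebinds. Then retest those thirty sugars at 1–2 mM with 20–40 µM protein. Equilibrium reasoning says excess sugar should have worked anyway, but it is an unsafe reason to skip this.

If everything stays flat, unfold in 6 M guanidine hydrochloride, refold through two dialyses, filter, confirm a cooperative melt and screen again. Check shifts of roughly 2 °C or more by titration calorimetry, and build your growth experiments around confirmed binders. Acids and nucleosides come next only if stripped protein remains silent.

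How often carryover explains blank plates is unknown. Keep an untreated aliquot alongside to see whether stripping matters for yours.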